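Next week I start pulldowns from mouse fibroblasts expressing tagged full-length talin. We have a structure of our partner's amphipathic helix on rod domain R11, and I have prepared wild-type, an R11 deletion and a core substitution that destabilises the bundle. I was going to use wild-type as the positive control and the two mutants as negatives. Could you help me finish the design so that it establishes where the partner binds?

Either of your negatives could give the strongest band. Talin spends much of its time folded shut, and R11 adjoins R12, which helps hold the head. Disrupting R11 may reveal similar bundles whose combined binding exceeds what you removed. I would lean towards a gain, although the evidence is too limited to predict its size.

Use isolated R11 as your positive control. For the negative, replace the partner helix's most buried hydrophobic residues with alanine, and run that partner against every talin variant.

To find other sites, run AlphaFold Multimer on the helix with each rod domain, joining the segments of R7 around R8. Check that a known binder and non-binder separate, then select domains with low interchain predicted aligned error and consistent top five models. Test them as short fragments beside a predicted non-binder.

Repeat the full-length pulldowns at least three times, correcting for bait capture and including tag alone. If the mutants bind well and other fragments bind too, conclude that R11 shares the job. Attribute this to opening only after testing a separate activating mutation with and without R11.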